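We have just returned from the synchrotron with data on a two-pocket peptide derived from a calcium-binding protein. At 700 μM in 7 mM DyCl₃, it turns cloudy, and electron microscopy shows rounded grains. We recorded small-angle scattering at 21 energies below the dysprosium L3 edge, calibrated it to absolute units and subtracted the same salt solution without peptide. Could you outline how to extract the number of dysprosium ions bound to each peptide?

The most important choice is to give dysprosium chloride its own phase inside the grains. You added five ions per pocket, and your blank does not remove any surplus that gathers within the aggregates. A uniform peptide–metal sphere credits all of it to the peptide, which can inflate the answer about tenfold. Adding chloride to balance the complex's charge still treats every ion as bound.

1. At each q, solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R for the nonresonant, cross and resonant terms, using dysprosium's anomalous corrections f′ and f″. Confirm that I_R ≥ I_C²/I_S.

2. Describe the grains as spheres with lognormal radii, containing peptide·Dyₓ (phase 1), DyCl₃ (phase 2) and water. Each solute has its own mass density dᵢ and volume fraction φᵢ.

3. Calculate number densities nᵢ = φᵢdᵢN_A/Mᵢ from the formula masses Mᵢ, and convert them to Å⁻³. With Zᵢ electrons per formula, the contrast is Δρ = n₁Z₁ + n₂Z₂ − 0.334(φ₁ + φ₂). The metal density is n_Dy = xn₁ + n₂.

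4. Fit I_S = Δρ²P, I_C = Δρ·n_Dy·P and I_R = n_Dy²P together. In P = rₑ²N⟨V²F²⟩, rₑ is the classical electron radius, N the particle concentration, V the sphere volume and F its normalized amplitude. Vary x, N, both densities, both fractions, the mean radius and the width.

5. Report x, since n_Dy/n₁ includes the salt.

6. Step through x, refitting everything else, and plot chi-squared. The phases share one form factor, so their division is not unique. Keep densities and fractions plausible, and show how those bounds affect x.

7. Verify that x times the aggregated peptide concentration is at most 7 mM. Then pellet, wash and redisperse the grains, and measure dysprosium by ICP-OES and peptide by ultraviolet absorbance.

A result slightly above two is reasonable, because spare carboxylates can bind metal. The salt phase is an inference with limited testing behind it, so prefer the pellet ratio if the chi-squared profile is flat.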